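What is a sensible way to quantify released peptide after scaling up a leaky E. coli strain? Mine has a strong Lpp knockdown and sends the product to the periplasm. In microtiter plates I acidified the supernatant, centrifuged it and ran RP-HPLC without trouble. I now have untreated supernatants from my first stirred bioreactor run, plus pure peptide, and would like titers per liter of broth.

Heat the whole supernatant in SDS sample buffer and quantify it by Tricine SDS-PAGE before believing any HPLC value. Do not acidify, filter or ultracentrifuge it first.

Your strain is likely to shed outer membrane vesicles. They probably hold the peptide through acid treatment, whereas SDS dissolves them. In a reactor, your old protocol can consequently read near zero with tenths of a gram per liter present. Working in plates does not clear it, and neither does a nice peak from spiked standard, which needs no extraction.

Load multiple dilutions, a ladder of known peptide amounts on every gel, and a preinduction control. Measure the intact Coomassie band, ignoring fragments and anything outside the linear range. Then calculate:

Broth titer (g/L) = (µg in band ÷ µL of original supernatant loaded) × liquid volume fraction of the broth.

Return to HPLC once it reproduces the gel values, within replicate error, on real samples spanning the run. Do make that comparison yourself, because the evidence covers only one fusion peptide and the vesicle explanation remains unproven.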